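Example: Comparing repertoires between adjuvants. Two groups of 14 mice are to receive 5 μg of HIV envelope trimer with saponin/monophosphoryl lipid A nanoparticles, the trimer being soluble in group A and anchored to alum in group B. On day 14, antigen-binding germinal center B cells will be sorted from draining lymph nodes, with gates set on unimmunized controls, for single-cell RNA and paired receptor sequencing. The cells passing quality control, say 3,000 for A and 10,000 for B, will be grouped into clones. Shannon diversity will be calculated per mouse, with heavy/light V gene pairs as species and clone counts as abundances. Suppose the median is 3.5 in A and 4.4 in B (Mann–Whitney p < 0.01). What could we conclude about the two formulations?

The groups differ in how many cells were sequenced as well as in formulation, with roughly 210 per mouse in A and 710 in B. Shannon diversity calculated from observed counts is biased downward when rare species are missed. Using the same formula in both groups doesn't cancel that bias, because the smaller samples miss more.

Could it be large enough to matter? Thousands of heavy/light V gene pairs are possible, and counting clones instead of cells leaves many pairs represented only once or twice. The index then approaches the logarithm of the number of clones recovered. Your medians correspond to about 33 and 81 effective pairs, a 2.5-fold difference, against a 3.3-fold difference in cells. If recovered clones rose in proportion to cells and each used a different pair, depth alone would add about 1.2 to the index. Repeated sampling of expanded clones and favored pairs will reduce that, but your gap of 0.9 is well within reach. The Mann–Whitney test offers no protection, since the bias follows group membership.

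The higher yield in B may itself be biological, because anchored antigen could produce larger germinal centers containing more clones. However, yield also depends on sorting, loading and quality control, and a larger sample from an equally diverse repertoire would give this same pattern.

You could conclude that more diversity was observed among the cells recovered from B, but not yet that alum anchoring produces a more diverse repertoire. Repeatedly subsample each mouse to the same number of cells, recount clones and recalculate the index. Check this against per-mouse rarefaction curves and a comparison at equal sample coverage, and report response size separately using bead-calibrated flow counts. I would expect the gap to shrink substantially, and only a difference that survives would support broader V gene pair usage in B.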